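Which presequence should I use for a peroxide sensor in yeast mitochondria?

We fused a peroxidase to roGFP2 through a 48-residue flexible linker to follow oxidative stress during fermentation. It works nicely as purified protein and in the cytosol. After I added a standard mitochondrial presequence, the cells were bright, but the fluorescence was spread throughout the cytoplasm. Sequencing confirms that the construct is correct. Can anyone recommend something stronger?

Try shortening the linker first. A long flexible linker can prevent mitochondrial accumulation while leaving cytosolic function intact, and a stronger presequence is an untested remedy for that. Keep your presequence and build versions with about 30 and 38 residues alongside the original. Image all three against a mitochondrial marker, then retest peroxide sensing against an inactive peroxidase control, since overshortening could hinder domain contact. The 30-residue suggestion comes from just one sensor, NTRC–roGFP2, in human and plant cells, so let your own comparison decide the length for yeast.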